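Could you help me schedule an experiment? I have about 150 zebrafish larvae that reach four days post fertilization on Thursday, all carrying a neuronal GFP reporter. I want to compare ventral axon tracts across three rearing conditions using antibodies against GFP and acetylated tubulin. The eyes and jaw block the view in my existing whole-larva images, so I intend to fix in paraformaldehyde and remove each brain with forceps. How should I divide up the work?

Larvae fixed in trichloroacetic acid (TCA) fall apart after brief collagenase digestion while their brains stay whole, so change Thursday's fixative. Dissecting 150 would take roughly twelve hours, and paraformaldehyde-fixed tissue may not digest the same way.

Anesthetize the larvae and fix overnight at 4°C in 2% TCA in PBST (PBS with 1% Triton X-100). Wash several times in PBST, then rock in 1 mg/mL collagenase in PBS for 10–20 minutes. Stop with PBST washes as soon as the bodies start breaking, or at 20 minutes. Swirl gently in a dish of PBST and collect the released brains.

Block for an hour in PBST with 5% normal goat serum and 2% BSA. Apply primaries at 1:1,000, wash, and apply secondaries at 1:500, each overnight at 4°C.

Recovery has not been quantified, so first digest spare larvae for 10, 15 and 20 minutes at room temperature, count intact brains and check that stained tracts are continuous. Both your antibodies suit TCA, but some other antigens and bright-field detail survive poorly.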